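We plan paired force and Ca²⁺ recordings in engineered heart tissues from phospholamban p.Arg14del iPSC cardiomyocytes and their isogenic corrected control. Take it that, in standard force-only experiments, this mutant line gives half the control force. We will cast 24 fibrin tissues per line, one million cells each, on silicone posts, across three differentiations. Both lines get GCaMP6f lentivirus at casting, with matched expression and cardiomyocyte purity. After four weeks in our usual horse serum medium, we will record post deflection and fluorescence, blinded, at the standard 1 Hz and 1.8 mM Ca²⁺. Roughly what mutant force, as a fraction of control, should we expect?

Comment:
Our starting figure of one half comes from force-only experiments, so we need to ask what differs here. Pacing and bath calcium could shift a phospholamban phenotype, but 1 Hz and 1.8 mM are our standard conditions. Horse serum and four weeks in fibrin affect maturation and non-myocyte growth, but the medium is unchanged and purity is matched. Neither gives us a reason to move the estimate. Lentiviral exposure might cost some force, though a similar proportional loss in both lines would cancel in the ratio.

What the virus encodes is harder to dismiss. GCaMP6f contains calmodulin, with four calcium-binding sites, so we are adding a cytosolic calcium buffer for nearly the whole period in which the tissues mature and the deficit develops. Matching expression equalises the dose, but the two genotypes need not respond alike. In corrected cells, extra buffering should do little or slightly blunt the twitch. In the mutant, weakness plausibly arises in part from irregular calcium cycling and the cumulative stress this places on the reticulum and mitochondria. Damping those fluctuations for weeks could act as a treatment.

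Could buffering widen the gap instead? It might if the mutant simply released too little calcium on each beat, and it would do little against damage caused purely by misfolded phospholamban. But with a lesion in a calcium regulator and a buffer present from the first days, we think protection is more likely. Blinding and three differentiations would not expose it, because every tissue carries the sensor.

We should therefore expect mutant force of roughly 0.8 of control, with anything from 0.6 to near parity plausible. We are moderately confident that the gap will narrow and much less sure by how much. Our one addition will be a few sibling tissues per line in each differentiation, given a matched GFP-only virus and measured for force, so that we can tell rescue by the sensor from a batch with a weak phenotype.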